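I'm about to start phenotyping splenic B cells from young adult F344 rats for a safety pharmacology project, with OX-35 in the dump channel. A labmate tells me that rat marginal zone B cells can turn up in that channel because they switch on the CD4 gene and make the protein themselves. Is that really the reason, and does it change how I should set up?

That explanation is only a possibility. In LEW rats, most marginal zone B cells do carry surface CD4, nearly half as brightly as CD4 T cells, but whether they make it is unknown. Expect the staining in F344 too, so your dump could discard half of them or more.

Stain unseparated splenocytes for CD4, CD45RA, HIS57 and TCR, with an isotype control, and examine single CD45RA-positive, HIS57-positive cells. If they stain, drop CD4 from the dump, and first try CD3 or TCR for T cells plus CD11b/c for myeloid cells.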